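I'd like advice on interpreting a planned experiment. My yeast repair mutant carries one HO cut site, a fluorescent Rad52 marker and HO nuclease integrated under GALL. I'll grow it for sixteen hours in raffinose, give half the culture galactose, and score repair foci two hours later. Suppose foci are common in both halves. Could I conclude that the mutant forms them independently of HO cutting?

No, because both halves contain the supposedly inactive component. A system held off often retains some activity, and a sensitive readout can turn that into a large baseline. Bacterial T7 plasmids make the point: even without their dedicated polymerase, high-copy versions can produce useful amounts of protein, possibly through the host's own enzyme.

In your cells, a single cut can make a focus, and slow repair would let cut cells accumulate for sixteen hours. The untreated half could read high because of HO itself, which you would then mistake for spontaneous damage. Score the same mutant with no HO gene. If the foci disappear, they depended on the nuclease.

I would also rebuild the strain. GALL reaches only about 2% of induced GAL1, but in raffinose it leaks more than that full-length promoter. Its truncation probably impairs Gal80 repression by removing one of two adjacent Gal4 sites, a weakness that glucose conceals. Start with single-copy GAL1, and verify its leak in raffinose using a stable single-copy reporter, corrected for autofluorescence. Since fluorescence can miss rare events, also measure cutting in the finished strain just before induction.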